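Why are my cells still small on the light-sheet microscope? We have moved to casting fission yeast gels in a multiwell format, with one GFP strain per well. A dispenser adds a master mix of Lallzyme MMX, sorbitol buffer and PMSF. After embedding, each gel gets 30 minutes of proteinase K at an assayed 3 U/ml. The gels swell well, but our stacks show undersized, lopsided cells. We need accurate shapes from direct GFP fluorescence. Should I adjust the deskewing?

Best answer: Take the PMSF out of the master mix first. Deskewing cannot repair cells that failed to swell with their gel. Lallzyme carries a little protease, which appears to share the work of homogenization when proteinase K is this sparse. That chemistry is the same in a plate as in a tube, whichever microscope follows.

Dispense Lallzyme with neither inhibitor nor detergent, and incubate for two hours at 30°C. Unpermeabilized cells lose little fluorescence at this stage, possibly because the enzyme has trouble reaching the tag. For further protection, put 0.05% fresh glutathione in the gel mix to scavenge polymerization radicals. Hold proteinase K at its present dose for now, since simply raising it puts GFP at risk.

The inhibitor effect rests on thin, qualitative evidence, so give one strain paired wells with and without PMSF. Look for roughly fivefold increases in both cell width and nuclear diameter. Scan down to the bottom of each gel, where underdigested cells may sit. Then settle on the lowest proteinase K dose that gives uniform swelling.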